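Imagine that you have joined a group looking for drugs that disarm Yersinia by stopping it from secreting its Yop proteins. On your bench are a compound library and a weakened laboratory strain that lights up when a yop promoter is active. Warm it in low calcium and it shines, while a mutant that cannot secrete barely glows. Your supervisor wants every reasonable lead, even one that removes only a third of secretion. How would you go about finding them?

The usual answer is to screen on light and check secretion in the hits, and that can discard the very leads you were asked for. Light falls through feedback, which seems to need a block of around 70% or more. Halve secretion and the well may shine as brightly as ever. You can't fix an absent signal with a softer cutoff. qPCR has the same blind spot, and rescue of growth arrest is another indirect, unproven fallback.

So measure secretion in every well. That is the decision that matters most.

Begin by calibrating, because my 70% comes from sparse evidence, and the miss rate is unknown. Titrate known inhibitors, one of them partial, and plot each signal against gels. Your beautiful Z′ against the mutant only tells you that you can see a total block.

Now grow a YopM–β-lactamase strain at 26 °C in low calcium. Put 25 µl per well into 384-well plates, add compounds at about 50 µM, and give them two hours at 37 °C. Spin, combine 10 µl of supernatant with 10 µl of nitrocefin at 500 µg/ml, wait 30 minutes, and read absorbance at 490 nm.

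Allowing for cell density, subtract the mutant's reading from both the compound and vehicle readings. Divide the first by the second, and take that from one. That's your inhibition. Let replicate scatter set the cutoff, aiming to see about 30%, and keep whatever repeats, bright or dim.

Next, throw out toxic compounds and β-lactamase inhibitors. Run gels of native secreted proteins, looking at both translocators and effectors, since they can respond differently.

Only now does expression help you. If a hit lowers it, repeat at 37 °C in high calcium, where feedback is off, with an lcrF deletion to prove the signal can fall further. A drop only in low calcium points to feedback. A drop in both points to expression, so check unrelated genes and virulence plasmid copy number.

Finally, test delivery into host cells, watching their health. To find compounds that stop only delivery, you would have to screen in cells from the start.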